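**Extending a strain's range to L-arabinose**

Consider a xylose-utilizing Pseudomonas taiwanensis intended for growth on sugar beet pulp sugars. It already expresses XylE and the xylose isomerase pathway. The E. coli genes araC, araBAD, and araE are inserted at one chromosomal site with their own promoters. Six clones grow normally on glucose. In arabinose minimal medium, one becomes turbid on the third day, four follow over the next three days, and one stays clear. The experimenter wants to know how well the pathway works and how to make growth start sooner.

A growth curve reports on whichever cells come to dominate the culture, and these need not have the genotype that was inoculated. When a construct hinders growth, rare mutants that escape the hindrance take over at irregular times. Long, uneven lags are therefore a reason to look for a harmful or overactive component before adding transport or strengthening promoters, either of which could worsen the defect.

In this host, suspect araE first. Existing uptake can support good growth with araCBAD alone, whereas araE can be harmful even as one natively regulated copy. Overexpression on induction is a likely but unmeasured explanation, and glucose controls do not expose the problem. Proceed as follows.

1. Verify the host. This advice rests on a background lacking gcd and expressing xylE, xylA, an evolved xylB, talB, and tktA.
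2. Integrate araC and araBAD with their native divergent promoter region, leaving out araE and its promoter. This is the change most likely to matter.
3. Grow independent clones of both designs on arabinose and glucose for up to a week. Report the lag and the slope of ln(OD) against time as separate quantities.
4. Purify colonies from late cultures and retest them on 24 mM arabinose. A single batch can supply enough selection, so expect adapted isolates to finish growing in a day or so.
5. Sequence isolates from independent cultures, beginning with the cassette. Recurrent nonsense or frameshift mutations mark a gene for removal. Where changes are missense, delete the gene to learn whether it is still required, since an enzyme may need adjustment.
6. Recreate the change in the unevolved parent. Move the module into production strains only when lag and rate both match those of the isolates.

Experience varies between laboratories, so confirm the benefit in your own strain. Whether arabinose enters through XylE or a native carrier is unknown. If the minimal cassette fails in another host or at low sugar concentrations, try a transporter at graded, weak expression.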